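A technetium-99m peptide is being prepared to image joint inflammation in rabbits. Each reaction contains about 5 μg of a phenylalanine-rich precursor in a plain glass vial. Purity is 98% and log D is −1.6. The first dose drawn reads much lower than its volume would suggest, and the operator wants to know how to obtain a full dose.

Such readings arise when hydrophobic residues hold peptide on the glass while the dissolved remainder tests pure. Losses can exceed 80% even with a negative log D, though that figure is poorly replicated. Assay the drained vial, and divide decay-corrected withdrawn activity by starting activity. If recovery is poor, switch to silanized glass, try 15 and 30 μg of peptide, and measure again. Do not reject the extra peptide automatically, since target uptake can be highest at intermediate molar activity. Check the useful range by biodistribution in your rabbits.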